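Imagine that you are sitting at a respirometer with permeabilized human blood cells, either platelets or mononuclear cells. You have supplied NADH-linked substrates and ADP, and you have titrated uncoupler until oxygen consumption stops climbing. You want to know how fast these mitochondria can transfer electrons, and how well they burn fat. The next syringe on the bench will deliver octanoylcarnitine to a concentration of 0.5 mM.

Most of you would inject it, reasoning that the trace will either rise or stay flat. In these cells, it can fall. Label that final plateau maximal, and you have reported less than the mitochondria were doing a minute earlier.

So give each question its own chamber. For electron transfer capacity, use pyruvate, malate, glutamate and succinate with carefully titrated uncoupler, and leave that syringe on the bench. For fat oxidation, keep the second chamber coupled. Begin with ADP and 0.1 mM malate, and note the rate. Now add the octanoylcarnitine, follow with cytochrome c, and subtract the rate you noted.

What if you can fill only one chamber? Decide which answer matters more. If it is electron transfer, take your reading before any octanoylcarnitine goes in. If you need both, add it early, having first validated that order against matching runs without it.

We have only illustrative traces for this inhibition, and no known mechanism. Check it against a vehicle injection yourselves, and test other tissues and acylcarnitines separately.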